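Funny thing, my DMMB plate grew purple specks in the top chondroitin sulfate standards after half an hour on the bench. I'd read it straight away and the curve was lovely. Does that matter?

No, your immediate reading is fine. DMMB works by forming a complex with sulfated glycosaminoglycans, and that complex gradually clumps and precipitates. The top standards contain the most, so they grow specks first, and half an hour is plenty of time for it to happen.

As long as your samples were read just as promptly and fall within the linear part of the curve, use the numbers you have. Just don't reread that plate, even after shaking, because the absorbance will no longer reflect concentration. If any samples were above range, dilute the original material and run it in fresh wells alongside new standards.

For future plates, keep doing what you did: add the dye quickly with a multichannel, mix for a few seconds and read at about 525 nm within a couple of minutes. With several plates, add dye to each only when the reader is free, so they all get the same delay.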